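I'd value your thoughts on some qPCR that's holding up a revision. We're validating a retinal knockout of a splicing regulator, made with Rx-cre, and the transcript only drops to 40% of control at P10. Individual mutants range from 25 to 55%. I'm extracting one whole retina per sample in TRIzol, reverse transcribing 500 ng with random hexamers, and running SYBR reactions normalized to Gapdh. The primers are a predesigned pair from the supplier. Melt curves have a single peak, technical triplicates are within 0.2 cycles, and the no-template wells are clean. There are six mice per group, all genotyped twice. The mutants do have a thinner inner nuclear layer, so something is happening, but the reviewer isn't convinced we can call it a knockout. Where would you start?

Start with where the primers bind. Predesigned pairs often lie outside the floxed exon, so they can detect mutant transcript that survives nonsense-mediated decay.

1. Rerun your cDNA with one primer inside the deleted exon, including no-RT controls for genomic carryover. A drop to near zero confirms deletion.
2. Amplify across the deletion and sequence the product to confirm a frameshift, since in-frame skipping could preserve some function.
3. If the exon persists, suspect mosaic recombination. Rx-cre may delete completely in nasal retina and patchily elsewhere, which whole-retina RNA would average together. To check in your mice, mark orientation before enucleation, note left or right, and section nasotemporally. BaseScope against that exon will show whether it's in retinal patches or in vessels and astrocytes. If patchy, report efficiency and layer thickness by region against matched controls, and call it a mosaic knockout.

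For the reviewer, add a western if you can, because many splicing regulators autoregulate, making RNA a poor guide to protein.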